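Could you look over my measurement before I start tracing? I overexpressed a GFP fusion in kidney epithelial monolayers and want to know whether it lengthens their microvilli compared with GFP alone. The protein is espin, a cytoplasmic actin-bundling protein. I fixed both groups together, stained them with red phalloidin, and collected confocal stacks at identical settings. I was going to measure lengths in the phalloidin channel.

Go ahead with phalloidin. A common stain becomes misleading when an overexpressed membrane protein induces thin, actin-poor tubules, whose ends phalloidin and even DiI can miss. Those are better traced through the protein's tag against a matched membrane control. Espin, however, acts on the actin bundle that runs the length of a microvillus, so your stain marks the very structure you want in both groups. Code the filenames, select GFP-positive cells by one rule, and trace resolvable bundles from base to tip in three dimensions. Average within cells, then compare across independent transfections.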